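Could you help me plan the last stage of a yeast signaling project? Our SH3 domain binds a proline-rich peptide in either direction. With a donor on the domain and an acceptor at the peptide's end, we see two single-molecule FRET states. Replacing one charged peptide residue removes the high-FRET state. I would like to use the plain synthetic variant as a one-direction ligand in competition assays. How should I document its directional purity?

Calling this peptide unidirectional could credit the substitution with work done by the acceptor. Reversing the peptide puts that dye against a different patch of protein, where it may weaken binding. Your original peptide could tolerate this and show both states, while a slightly weakened variant loses one. The missing direction could still be the main one in your competition assays.

1. Prepare the variant with and without acceptor, ideally alongside both forms of the original. Include the donor-labeled domain to reproduce the full FRET complex.
2. Examine labeled and dye-free complexes by the same independent technique. NMR may serve, provided you first establish that it distinguishes and quantifies the two directions. An affinity measurement alone cannot do that.
3. Convert the targeted direction's fraction, f, to odds, f/(1−f). The variant's labeled-to-unlabeled odds ratio isolates the labeling effect. The dye-free variant-to-original ratio isolates the substitution.
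4. Quote purity from the dye-free variant under your assay conditions.

Evidence for this bias is limited, and its size in SH3 complexes cannot be borrowed from other proteins. Moving the acceptor offers an additional check.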